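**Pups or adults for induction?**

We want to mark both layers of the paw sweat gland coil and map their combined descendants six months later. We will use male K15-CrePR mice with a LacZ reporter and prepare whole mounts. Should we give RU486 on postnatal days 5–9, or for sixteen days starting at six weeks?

**Best answer**

RU486 can end pregnancies, but that needn't trouble you with males.

Selecting cells by one marker goes wrong when it also picks out cells you meant to treat differently. Removing white blood cells by CD45 loses some circulating tumour cells this way, probably because they pick up white-cell vesicles.

K15 appears to widen its range with age, from luminal cells in pups to myoepithelial cells as well in adults. That would spoil luminal-only tracing, which is why such work uses early induction followed by ageing.

You want both layers, though, so neither is a contaminant. Take the sixteen-day adult course, whose coil labelling lasts beyond six months. Labs report mixed patterns, so note whether both layers are marked when you examine your samples, and score their descendants together.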